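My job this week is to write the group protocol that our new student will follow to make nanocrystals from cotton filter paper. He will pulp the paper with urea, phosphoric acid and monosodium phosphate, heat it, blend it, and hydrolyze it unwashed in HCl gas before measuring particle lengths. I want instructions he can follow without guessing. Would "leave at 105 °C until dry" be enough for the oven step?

If I write that, he will quite reasonably stop when the paper feels crisp. But cotton cellulose given too short a cure with these reagents turns irreversibly black almost at once when it enters HCl gas unwashed, with no heating needed. Crisp white paper cannot tell him the urea is gone, since urea is a white solid too.

He also needs to know about the color, or he may see browning and try to rescue the batch early. I'll explain that a full cure leaves a slightly brown skin with colorless material beneath, and that the tint is no test of completion.

The recipe will call for cellulose as anhydroglucose units, phosphoric acid, monosodium phosphate and urea at a molar ratio of 1:0.5:0.5:4.7 in water. After curing, he will blend the solid, let room air bring the mixture to roughly 6.5 wt% moisture, and run four hours at room temperature in 1.1 bar HCl under supervision.

The line I'll put in bold is this: "Cure for 72 hours at 105 °C with the fumes vented, even if the paper looks dry sooner."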